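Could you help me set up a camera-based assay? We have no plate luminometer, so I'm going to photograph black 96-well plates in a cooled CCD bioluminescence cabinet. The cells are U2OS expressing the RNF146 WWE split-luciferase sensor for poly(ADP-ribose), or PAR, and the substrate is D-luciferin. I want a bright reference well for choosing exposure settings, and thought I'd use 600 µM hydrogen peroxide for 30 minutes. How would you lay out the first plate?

Devote the first plate to a peroxide dilution series, and expect your reference to need only 25–50 µM. After a 30-minute treatment, these cells emit progressively more light across about 12.5–50 µM, and stronger doses suppress the signal. A camera collects the same light as a luminometer. At 600 µM you could get a faint well and blame the cabinet, or choose an exposure that saturates on better responses.

1. Plate the sensor cells beside a matched line carrying R163A in the WWE of the N-terminal luciferase fragment. That domain cannot bind PAR, which gives you a check on PAR-independent brightness changes. Use 15,000 cells per well in DMEM with 10% heat-inactivated fetal bovine serum, and leave a few wells without cells.

2. After 24 hours, dilute fresh peroxide in twofold steps to give final concentrations from 400 down to about 3 µM. Treat triplicate wells of each line for 30 minutes. Include vehicle wells and a separate set with 500 µM methyl methanesulfonate (MMS).

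3. Exchange the liquid for medium with 150 µg/mL D-luciferin, and start imaging four minutes later. Use an exposure with no saturated pixels.

4. Draw equal regions over the wells, subtract the cell-free background, and express each treatment as a ratio to that line's vehicle. Brighter sensor wells next to unchanged mutant wells mean PAR. Where both fade alike, do not interpret the fading as a loss of PAR.

5. Plot the ratios against dose and pick a strong response on the ascending side, before the peak. Should only MMS respond, make that your reference. Should neither agent respond, block PAR breakdown with a PARG inhibitor and verify expression of the two fragments.

Set the exposure and binning on the reference you have picked, leaving room for brighter samples, and put that same treatment on each later plate.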